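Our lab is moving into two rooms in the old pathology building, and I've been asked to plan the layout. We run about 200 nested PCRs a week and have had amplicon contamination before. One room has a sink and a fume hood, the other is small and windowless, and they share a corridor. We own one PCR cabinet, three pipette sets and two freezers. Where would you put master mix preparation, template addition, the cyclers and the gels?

I'd make the small windowless room the clean room, for master mix and template addition, and put the cyclers and gels in the room with the sink. Gels need the water, and a ducted fume hood tends to draw air inward, helping keep amplicon out of the corridor. Check that with a strip of tissue at the door.

In the clean room, make master mix in the PCR cabinet with pipette set one. Add sample DNA on a separate bench with set two, ideally in a simple still-air box. Extract there too if you have nowhere else and biosafety rules allow, at a different time from mix preparation. One freezer stays here, with reagents boxed above the extracts. The other freezer and set three go in the product room.

The riskiest step is transferring first-round product, which must never happen in the clean room. Aliquot both rounds' mixes in the cabinet, carry the second-round tubes across closed, and keep them cold. Do the transfer in another still-air box, with the cyclers beside it and the gels at the far end by the sink. Buy one extra small-volume pipette for this, because sharing with gel loading would put final product straight into new reactions. Use filter tips, spin tubes before opening, and prefer individually capped tubes to peeling film.

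Work from clean to dirty each day, with both doors shut and separate coats, racks, pens and cleaning equipment. Racks that cross the corridor shouldn't return. Wipe surfaces with fresh 10% household bleach, leave it ten minutes, then rinse, since ethanol won't destroy DNA.

Before moving in, decontaminate the cabinet, freezers and clean pipettes, and start with fresh reagents, or you may bring the old problem along. Carry a negative through both rounds for every ten or so samples, and swab the benches monthly. If contamination returns, borrow a bench elsewhere for gels, or consider a closed-tube qPCR.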